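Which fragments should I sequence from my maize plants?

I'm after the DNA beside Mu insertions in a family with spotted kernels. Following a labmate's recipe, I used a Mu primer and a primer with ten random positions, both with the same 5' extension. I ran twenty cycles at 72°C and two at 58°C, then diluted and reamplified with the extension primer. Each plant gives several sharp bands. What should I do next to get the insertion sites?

The standard advice is to distrust those bands and run nested PCR, because the random primer could bind throughout maize and put the extension on both ends of anything. That advice counts sites while ignoring how seldom each is likely to be primed.

Your bands are probably real Mu junctions. The hot cycles stockpiled strands running out of Mu, each needing only one random-primer event to become amplifiable. Junk needs two successive events, and you allowed very little opportunity. Reamplification largely keeps the resulting proportions. Above all, don't add lots of 58°C cycles to boost yield. Stay at one to three, with five as the absolute limit.

The evidence comes from a single lab, so repeat round one with each primer separately and both together, then reamplify all three. Only the pair should give sharp bands, although light smearing elsewhere is normal. If the random primer gives bands alone, remove a cool cycle.

Then clone whichever bands interest you, since their matching ends prevent sequencing with the extension primer. A true junction reads through your primer, more Mu, and then flank.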